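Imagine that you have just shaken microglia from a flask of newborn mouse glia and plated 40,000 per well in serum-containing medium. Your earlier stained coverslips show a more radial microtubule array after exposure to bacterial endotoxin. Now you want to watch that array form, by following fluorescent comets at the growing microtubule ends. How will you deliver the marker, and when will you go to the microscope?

Many of you will propose mRNA, or a capsid evolved for microglia followed by a week in the incubator. That answer applies the cell type's reputation to a setting where it misleads. These cultured cells are readily transduced by AAV-DJ, which you can order from a catalogue, and they are ready to film in two days.

Choose a single-stranded vector in which CBh drives an eGFP-tagged plus-tip-binding peptide. Give fifty thousand genomes per cell. For our well, that is two billion genomes, and dividing by a titer of 5 × 10^11 per milliliter gives four microliters. Complete everything within four days of plating.

The cells will look evenly dim. That is what you want, because surplus reporter raises the background against which you detect comets. You should also see no measurable rise in the usual inflammatory transcripts.

Now, the evidence is narrow, and laboratories disagree about how well this works. So bracket the dose threefold, look for separate comets in five-minute recordings, and compare inflammatory genes with and without virus, using endotoxin as your positive control.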